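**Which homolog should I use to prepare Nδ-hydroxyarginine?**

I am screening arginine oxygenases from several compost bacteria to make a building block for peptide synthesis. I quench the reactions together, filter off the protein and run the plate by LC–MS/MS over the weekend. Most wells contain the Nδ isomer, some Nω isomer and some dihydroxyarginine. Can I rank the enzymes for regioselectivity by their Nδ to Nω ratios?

Each reading combines what the enzyme made with whatever happened while the well awaited injection. Dihydroxyarginine can shed a hydroxyl unaided, so even an enzyme that always starts at Nδ could leave you with Nω isomer. Your ranking might partly reflect queue position, and enzyme-free wells would still look clean because they never held dihydroxyarginine.

Before ranking, rerun a few reactions and inject each promptly after an equal delay, using an internal standard and isomer-specific fragments verified against standards. **Then leave those filtrates at room temperature and measure them later that day, the next day and a week on.** Any isomer that increases as dihydroxyarginine declines is being formed without enzyme. Support for this behavior is thin, so let your wells decide.

To judge its size, fit calibrated dihydroxy levels to D₀exp(−kt). Multiply k by the isomer gained per dihydroxy lost, then by the area under the dihydroxy curve up to injection. This is approximate, since quenching may alter decay. If it rivals your Nω concentration, rank the enzymes using early samples, before dihydroxyarginine accumulates.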